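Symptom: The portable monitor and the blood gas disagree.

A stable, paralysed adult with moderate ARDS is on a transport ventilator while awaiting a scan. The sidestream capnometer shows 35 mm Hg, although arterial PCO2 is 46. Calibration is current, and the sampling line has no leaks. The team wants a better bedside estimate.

Hold the ventilator at end-inspiration for 10 seconds, if tolerated, and take the final CO2 value of the next exhalation, set to last 4 seconds. Then restore normal ventilation. Blaming unchangeable dead space wrongly implies that the gap will survive this manoeuvre. With time for gas to mix, slow lung units to empty and the analyser to respond, expect an average overshoot of 1–2 mm Hg, with a standard deviation near 3. Add nothing to it. Evidence is limited, and absent for severe ARDS, so verify your device against pre-hold arterial blood.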